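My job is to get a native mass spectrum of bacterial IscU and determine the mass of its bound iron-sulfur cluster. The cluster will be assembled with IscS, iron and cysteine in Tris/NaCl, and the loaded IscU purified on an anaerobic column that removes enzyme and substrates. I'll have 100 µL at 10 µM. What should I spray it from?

Any spray buffer will swamp the protein with one salt, and that much of anything can hamper a process. High salt, for instance, can dim the staining of plant walls by certain antibodies, probably by weakening their binding. Ammonium acetate inhibits IscS-driven assembly, which is why live reactions need formate and an optical check.

For that to matter, though, assembly has to be happening in the spray buffer. Mine will be over beforehand, with IscS left behind at the column, so there is no catalysis to slow. I'll exchange into ordinary deoxygenated ammonium acetate, spray gently and look for the extra 174–176 Da of a [2Fe-2S] cluster.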